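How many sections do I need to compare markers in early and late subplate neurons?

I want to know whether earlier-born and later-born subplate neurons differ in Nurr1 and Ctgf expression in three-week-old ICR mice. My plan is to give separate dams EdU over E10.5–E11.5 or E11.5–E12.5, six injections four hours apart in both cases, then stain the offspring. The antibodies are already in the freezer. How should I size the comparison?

**Best answer:** Fix the injections before budgeting sections, or you may have no later-born group to stain. Your four-hourly schedule lets somewhat more than half of ICR pups reach adulthood at E10.5–E11.5. At E11.5–E12.5, frequent dosing, probably that very schedule, leaves nearly all stillborn or abandoned. Four injections six hours apart yield survivors on that day, though you shouldn't assume a particular survival rate. Size the comparison around animals you can raise: keep six injections for the early dams, allowing for losing two pups in five, and give the late dams four six-hourly ones, using 15 mg/kg per injection throughout.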